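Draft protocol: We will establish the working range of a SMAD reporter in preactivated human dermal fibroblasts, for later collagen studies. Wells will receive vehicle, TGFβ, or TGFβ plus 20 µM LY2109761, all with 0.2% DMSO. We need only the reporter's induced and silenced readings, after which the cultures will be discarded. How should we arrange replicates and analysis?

Comments: Solvent is the obvious worry, but every well gets the same amount. A single heavy dose of blocker also invites doubt, because side actions distort a comparison whenever they feed its readout. Fucoidan, for instance, can mask its own blockade of macrophage receptors by somehow boosting particle uptake.

At 20 µM, LY2109761 does activate MEK–ERK, probably off target, and induces the collagen remodeling that 2 µM suppresses. However, you are measuring only the SMAD reporter, which is silenced at either dose. Your answer is unaffected, so keep the three conditions.

1. Prepare triplicate wells per condition on three separate days.
2. Add inhibitor 90 minutes before TGFβ, and read all wells after the same interval.
3. Average each day's triplicates, and report the induced-to-silenced ratio with its variation across days.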